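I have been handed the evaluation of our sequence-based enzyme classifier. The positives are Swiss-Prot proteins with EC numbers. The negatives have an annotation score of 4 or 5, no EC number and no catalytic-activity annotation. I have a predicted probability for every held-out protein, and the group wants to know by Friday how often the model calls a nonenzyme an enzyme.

I should grade the negatives by their other annotations before quoting an error rate. The score only tells me how much is written about a protein, and catalysis may be recorded in fields our filter ignored. Perhaps 5 to 15 percent could be enzymes, and every one the model finds counts against it. That range is thinly supported, so I need my own count.

I'll pull current names, families, EC and reaction annotations, Gene Ontology terms, qualifiers and cautions for every negative, keeping the predictions hidden. Inhibitors, pseudoenzymes and noncatalytic subunits get screened first, because their names mislead. Explicit catalytic annotation then means "enzyme", and name or family evidence means "likely enzyme". A recognized noncatalytic role without catalytic evidence means "nonenzyme". Anything insufficient or conflicting is "uncertain".

After spot-checking each grade, I'll tabulate its size, mean probability and fraction flagged. Enrichment in the enzyme grades would implicate our labels, while flagged nonenzymes are probably the model's fault. On Friday I'll report the rate among proteins lacking enzyme annotation beside the rate among supported nonenzymes, with and without the uncertain group.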